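Mass and absorbance are used to identify pigments in leaves given beet genes. Without an added sugar-attaching enzyme, both suggest the expected betanin. Yet the main violet product is its isomer gomphrenin I, probably because a leaf enzyme places glucose elsewhere. Chromatography against both standards distinguishes them. A property that two things share cannot tell us which we have.

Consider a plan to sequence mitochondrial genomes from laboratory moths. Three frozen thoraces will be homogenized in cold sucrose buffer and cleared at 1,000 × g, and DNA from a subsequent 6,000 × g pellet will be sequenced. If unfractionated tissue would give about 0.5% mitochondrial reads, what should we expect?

Sedimentation now serves as the identifying property, and mitochondria are the expected product. But much thorax nuclear DNA survives the first spin and falls in the second, probably as small or broken nuclei. Expect 0.5% at best, and possibly several times less, although that depletion is uncertain.

In this tissue the useful fraction is the 6,000 × g supernatant. Spin it at 13,000 × g for 10 minutes at 4 °C, and roughly a quarter of that pellet's reads may be mitochondrial. For a new species, try intermediate forces from 2,000 to 8,000 × g, and choose by the final pellet's yield and its mitochondrial-to-nuclear ratio in qPCR.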